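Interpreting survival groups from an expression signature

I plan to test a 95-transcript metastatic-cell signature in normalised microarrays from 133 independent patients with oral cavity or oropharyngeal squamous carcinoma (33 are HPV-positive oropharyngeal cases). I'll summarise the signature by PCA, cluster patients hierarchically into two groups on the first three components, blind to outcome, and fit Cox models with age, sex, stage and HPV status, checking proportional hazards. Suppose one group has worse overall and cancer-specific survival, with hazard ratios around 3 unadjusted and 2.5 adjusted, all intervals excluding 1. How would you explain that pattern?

The natural reading is that the signature captures aggressive tumour biology and carries prognostic information beyond age, sex, stage and HPV status. The cancer-specific result supports this, and clustering blind to outcome means the split was not tuned to the deaths.

What could undo it is HPV. Positive oropharyngeal tumours have distinctive expression and better survival, so they might gather in the favourable cluster and lend it their prognosis. But HPV status is in your model, which effectively compares patients of the same status, and 100 of the 133 lie outside that subgroup. If HPV were driving the split, adjustment would pull the hazard ratio towards 1. It moves only from about 3 to 2.5 with all four covariates included. Leaving that much behind would take extensive HPV misclassification, which nothing here suggests.

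The prognostic reading holds. The signature identifies patients with roughly two and a half times the hazard of death at comparable age, sex, stage and HPV status, although the exact size is imprecise in a cohort this small.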